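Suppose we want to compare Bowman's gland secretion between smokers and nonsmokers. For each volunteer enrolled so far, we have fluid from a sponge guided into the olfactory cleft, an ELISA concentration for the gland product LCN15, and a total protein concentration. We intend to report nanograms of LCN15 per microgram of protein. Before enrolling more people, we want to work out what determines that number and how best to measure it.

Use a head-down lavage: instill 1 mL of 37°C saline into one nostril of a volunteer kneeling forehead to floor, wait one minute, and collect on standing.

Let olfactory mucus supply a fraction f of the sampled protein, with marker-to-protein ratio R. Neglecting respiratory LCN15, the measured ratio is fR. Saline dilutes marker and protein equally, so dilution cancels. Collection should therefore maximize f, which neither yield nor accurate placement guarantees. Lavage gives roughly tenfold higher ratios, probably by reaching deep olfactory patches that sponges miss, although that explanation is untested.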